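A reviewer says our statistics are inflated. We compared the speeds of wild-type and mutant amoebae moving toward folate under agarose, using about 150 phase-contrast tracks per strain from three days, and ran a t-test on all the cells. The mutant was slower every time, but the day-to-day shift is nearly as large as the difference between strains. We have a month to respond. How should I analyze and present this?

The reviewer is right, because cells from one day share conditions, so your n is three experiments. Calculate the mean speed for each strain on each day and run a two-tailed paired t-test on those means. Pairing removes the shared day-to-day shift. I'd use log-transformed means, which lets you report a percentage slowdown with a 95% confidence interval.

Three pairs give little power, so use the month to add three or four more days, fixing the number beforehand and including every technically valid run. Run both strains side by side from fresh cultures, matching growth density, agarose, folate, temperature and time after loading. Around 30 to 50 tracks per strain per day is plenty. A mixed model is an alternative if track counts are very uneven, but it needs random effects for both day and strain within day, or the inflation returns. Avoid a Wilcoxon test, which cannot reach two-sided significance with fewer than six pairs.

Present a SuperPlot, with individual cells as faint dots colored by day, daily means as large symbols, and lines joining each day's pair. Give both cell and experiment counts in the legend.

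Your response could read, "We agree and have reanalyzed the data using independent experiments as replicates, paired by day." Then state how many experiments you added, the effect size, its interval and the exact p value.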